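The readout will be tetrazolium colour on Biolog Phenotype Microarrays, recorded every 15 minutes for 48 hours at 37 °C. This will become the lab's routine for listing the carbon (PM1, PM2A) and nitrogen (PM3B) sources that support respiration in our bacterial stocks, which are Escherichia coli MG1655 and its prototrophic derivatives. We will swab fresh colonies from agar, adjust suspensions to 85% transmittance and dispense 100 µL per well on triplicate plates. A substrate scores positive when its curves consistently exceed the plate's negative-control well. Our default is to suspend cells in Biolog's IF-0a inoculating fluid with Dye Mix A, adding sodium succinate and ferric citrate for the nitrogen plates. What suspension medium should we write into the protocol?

The medium has to keep the cells able to respire without supplying the nutrient under test, so the question is whether any component could create or hide a signal.

IF-0a supplies no usable carbon or nitrogen source, and the plates are formulated to provide the remaining basal nutrients. An auxotroph could fail throughout under those conditions, but these stocks are prototrophic. MG1655 has a mild pyrimidine limitation, which slows it in minimal medium without stopping it, and 48 hours leaves ample time. Supplements would themselves add carbon and nitrogen.

Succinate is a respiratory substrate, so it could produce some colour even without nitrogen. However, it goes only into PM3B, where the negative control receives it too, and a positive must exceed that background. It could also be a poor carbon source for some organisms, but MG1655 uses it aerobically. A derivative unable to do so would reveal itself in the succinate well of PM1 and the ammonia well of PM3B, both already in the design. Replacing it with glucose would introduce stronger catabolite repression and acid production, with no evident gain.

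Ferric citrate brings carbon along with its iron, but it is added only where carbon is deliberately supplied, and it contains no nitrogen. The sodium accompanying succinate is likewise no source of the nutrient being tested.

The dye is an electron acceptor and can inhibit sensitive bacteria, but Dye Mix A is intended for Gram-negative organisms such as E. coli. It reports reduction, which need not mean growth, and that matches the stated aim of listing sources that support respiration. A few substrates, notably pentoses, can develop some colour without cells. That arises from the well contents, so changing the suspension fluid would not be expected to cure it, and the kinetic records help distinguish such drift from a metabolic rise.

Finally, the inoculum carries stored reserves and traces of agar medium. At 85% transmittance these are dilute, and the control well receives the same suspension, so the scoring rule accounts for them.

None of these points justifies a different medium. Write in the default as planned: IF-0a with Dye Mix A for PM1 and PM2A, and the same fluid with sodium succinate and ferric citrate for PM3B.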